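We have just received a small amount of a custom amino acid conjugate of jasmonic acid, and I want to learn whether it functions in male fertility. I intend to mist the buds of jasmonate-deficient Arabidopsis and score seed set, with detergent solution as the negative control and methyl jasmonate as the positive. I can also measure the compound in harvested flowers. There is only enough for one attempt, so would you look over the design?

Your positive control is volatile, whereas your candidate is polar and may never reach anthers inside closed buds. Even the active hormone jasmonoyl-isoleucine (JA-Ile) barely rescues when misted, so sterility would tell you nothing, whatever whole-flower extracts contained.

Save your sample. Formulations have been little explored, so first spray six or more plants with 500 µM JA-Ile daily for two weeks, alongside vehicle and separately housed methyl jasmonate controls. Expect failure, and then try application inside buds. Commit your candidate only to a procedure in which JA-Ile repeatedly restores fertility.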